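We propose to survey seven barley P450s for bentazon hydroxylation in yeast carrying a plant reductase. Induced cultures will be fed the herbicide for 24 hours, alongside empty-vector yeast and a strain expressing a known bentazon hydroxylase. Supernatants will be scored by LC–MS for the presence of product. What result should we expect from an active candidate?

This survey depends on a single assay format, and a format can conceal a capable enzyme when it suits the substrate poorly. Intact yeast can do that with nicosulfuron, probably through poor uptake, which is why that herbicide starts in microsomes with NADPH. Microsomes, in turn, can miss pinoxaden and clodinafop oxidation that day-long feeding reveals.

Your substrate, however, is bentazon, for which whole-cell feeding works, and your reference strain tests that very compound under the candidates' conditions.

Expect an active candidate to give hydroxybentazon, 16 mass units above the parent, in excess of any empty-vector background. The reference strain should do the same. Run the cultures as proposed, confirm the product by accurate mass and fragmentation, and report turnover as detected or undetected. No microsomal arm is needed.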